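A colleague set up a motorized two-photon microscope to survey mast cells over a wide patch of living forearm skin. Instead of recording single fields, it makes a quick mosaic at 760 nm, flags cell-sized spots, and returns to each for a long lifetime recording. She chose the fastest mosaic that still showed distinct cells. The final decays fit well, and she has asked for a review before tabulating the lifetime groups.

These data arise in two stages, and a cell gets a good decay only if it was first visible in the quick mosaic. At 760 nm in living dermis, long-lifetime mast cells emit only about 40% as much light as short-lifetime cells, although they are the brighter group in unsensitized cultures. Her survey thus favors short lifetimes, and excellent follow-up fits cannot restore cells that were never flagged.

The correction belongs in the mosaic. She should record several tiles slowly near capillary loops, including faint granular cells lying between collagen bundles, and measure both lifetime groups at the same depth. This also checks the brightness ratio, which has not been established across instruments.

Holding power at a fixed, safe level, she should multiply the slow tile time by the photons needed for reliable detection, then divide by the photons obtained from long-lifetime cells. The flagging threshold must sit below their signal. Expect nearly triple the exposure that bright cells require.

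An even slower, more permissive mosaic provides the check. If it raises the long-lifetime fraction, the table is not ready.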